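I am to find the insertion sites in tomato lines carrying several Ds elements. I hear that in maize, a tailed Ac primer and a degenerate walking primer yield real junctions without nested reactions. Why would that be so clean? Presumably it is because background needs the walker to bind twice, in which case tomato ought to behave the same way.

The maize bands are real junctions, but my explanation is only likely. Linear enrichment of a multicopy target could matter more, and specificity in tomato is unestablished.

I'll run about 20 linear cycles annealing at 72°C with an outward Ds primer, then two at 60°C so the walker binds. It will carry the Ds primer's 19-base tail, ten degenerate bases and a 3' six-base palindrome. I'll dilute 25-fold and reamplify with tail primer, including single-primer controls.

Walker-only bands mean trying another walker, and Ds-only bands need sequencing. If only the pair gives bands and several read from Ds into flanks, I'll proceed without nesting or ligation.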